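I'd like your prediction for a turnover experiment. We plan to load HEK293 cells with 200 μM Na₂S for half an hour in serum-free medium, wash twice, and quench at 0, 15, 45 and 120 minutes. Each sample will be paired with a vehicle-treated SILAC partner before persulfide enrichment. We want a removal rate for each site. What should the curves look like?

A decay measurement needs an excess to decay from, and your loading step is a short encounter with something that cannot attach itself to the target. When loading relies on a further reaction, the chase may begin at baseline. A level trace then resembles great stability, though it says nothing about lifetime.

Your curves may well be level from time zero. This sulfide pulse can raise hardly any HEK293 sites, even in an assay where polysulfide raises most. Sulfide's inability to react directly with reduced thiols is probably a factor. Fitting those traces could yield long half-lives made of noise, or you might infer that everything was removed during the washes. Reports conflict, mind you: in other cells, 1 to 24 hours with a sulfide salt can clearly increase total persulfidation, and the explanation remains open.

Test the loading in your own hands before collecting any chase samples. Compare Na₂S with vehicle, and include 200 μM Na₂S₄ for 30 minutes as a positive control, quenching immediately with trichloroacetic acid. Take the normalisation factor from non-cysteine peptides in the unenriched input, so that a general rise survives the analysis. If neither donor lifts the ratios, check the reagents and enrichment. If only polysulfide does, load with that, and fit rates only for sites reproducibly raised at least 1.3-fold at time zero.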